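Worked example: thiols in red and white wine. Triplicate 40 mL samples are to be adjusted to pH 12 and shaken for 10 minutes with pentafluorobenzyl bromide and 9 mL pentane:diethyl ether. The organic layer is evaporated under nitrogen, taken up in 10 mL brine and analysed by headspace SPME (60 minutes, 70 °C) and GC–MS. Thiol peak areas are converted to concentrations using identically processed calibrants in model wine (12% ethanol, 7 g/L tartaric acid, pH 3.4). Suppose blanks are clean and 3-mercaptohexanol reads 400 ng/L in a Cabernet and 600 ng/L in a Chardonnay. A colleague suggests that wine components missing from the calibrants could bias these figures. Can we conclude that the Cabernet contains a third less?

A matrix effect would cancel from the comparison if it reduced the response equally in both wines, but there is good reason to expect otherwise. A Cabernet typically contains roughly five to ten times the phenolics of a Chardonnay. At pH 12, these oxidise rapidly in air to quinones, which capture thiols in competition with derivatization. Phenolates can also consume the reagent, and co-extracted material can alter uptake by the fibre. These losses are likely to be greater in the red wine, which is the direction of the observed difference.

Model wine reproduces none of this, clean blanks say nothing about recovery, and there is no internal standard to track losses. A Cabernet response two-thirds that of the Chardonnay would explain the entire gap, and that is quite plausible.

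Repeat the analysis with deuterated 3-mercaptohexanol added before raising the pH, or use standard additions in each wine. From the present figures, we cannot conclude that the Cabernet contains a third less, or even that it contains less.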